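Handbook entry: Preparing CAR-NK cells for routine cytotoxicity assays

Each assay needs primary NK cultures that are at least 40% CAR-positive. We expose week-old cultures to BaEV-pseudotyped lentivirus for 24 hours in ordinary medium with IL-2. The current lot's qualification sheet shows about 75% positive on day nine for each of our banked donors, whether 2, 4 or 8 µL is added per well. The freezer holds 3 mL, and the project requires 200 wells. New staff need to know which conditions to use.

When scarce BaEV vector leaves most NK cells unmodified, thin medium is often holding transduction back, and methylcellulose at a final viscosity of about 3 centipoise is worthwhile. This lot already reaches a high plateau at the lowest dose listed. Delivery is not limiting, so follow the standard procedure.

1. Seed 100,000 cells in 200 µL of ordinary medium with 100 U/mL IL-2, which supports their survival and growth.
2. Add 2 µL of vector, because larger doses yield no more positive cells. The whole project will use only 400 µL.
3. Leave one well per donor without vector, since the flow gate needs a matched negative.
4. Wash with warm medium after 24 hours and continue culture, keeping the exposure the same as at qualification.
5. Measure viability and CAR staining on day nine, because protein carried in by particles can inflate earlier readings.
6. Release healthy cultures that exceed 40% and kill their targets, as staining alone does not establish function.

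Repeat the dose series for each new lot or donor, because the plateau may shift.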